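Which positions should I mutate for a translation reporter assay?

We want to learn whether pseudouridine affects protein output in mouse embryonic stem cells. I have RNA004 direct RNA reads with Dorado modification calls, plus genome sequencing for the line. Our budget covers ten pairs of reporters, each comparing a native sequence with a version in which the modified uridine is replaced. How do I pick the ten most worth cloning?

Best answer: Your reporters are only informative if those uridines really are modified, so get the ranking right first. Don't choose by U-to-C mismatch or insist on it as backup. RNA004 often leaves heavily modified positions with hardly any, so you could lose your best targets. Don't fold Cs into the modified count either, or you may end up cloning a SNP or a mapping error.

Instead, run unmodified IVT RNA through your exact Dorado model and thresholds. For each nonvariant position, you need at least 20 reads that match the reference and have a modified or canonical call. Work out the percentage modified, take off the IVT false-positive percentage for the same centred 9-mer, and sort everything that reaches 20%.

Pass over shallow sites, low-complexity stretches and candidates within five bases of another possible modification. Favour those backed by chemical mapping in your cell type, as only independently supported sites deserve high confidence. Missing from a map doesn't mean false, though.

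Not every lab sees the same behaviour, so sequence modified and unmodified oligos for your finalists before paying for constructs.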